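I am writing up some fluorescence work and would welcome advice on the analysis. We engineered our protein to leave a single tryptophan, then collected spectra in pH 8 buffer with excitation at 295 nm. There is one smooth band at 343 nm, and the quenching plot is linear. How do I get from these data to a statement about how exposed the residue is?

First replace that last tryptophan and measure the variant at matched concentration, pH and settings. Some protein tyrosines ionize near pH 8, absorb at 295 nm and emit at 340-345 nm, distorting both peak and slope while the data still look clean.

If the variant barely emits, interpret your results conventionally. Otherwise, incorporate 7-azatryptophan at the original site, excite at 310-320 nm and detect near 380 nm. Once you have confirmed that unlabelled protein is dark there and labelling preserves function, assess exposure from that signal.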